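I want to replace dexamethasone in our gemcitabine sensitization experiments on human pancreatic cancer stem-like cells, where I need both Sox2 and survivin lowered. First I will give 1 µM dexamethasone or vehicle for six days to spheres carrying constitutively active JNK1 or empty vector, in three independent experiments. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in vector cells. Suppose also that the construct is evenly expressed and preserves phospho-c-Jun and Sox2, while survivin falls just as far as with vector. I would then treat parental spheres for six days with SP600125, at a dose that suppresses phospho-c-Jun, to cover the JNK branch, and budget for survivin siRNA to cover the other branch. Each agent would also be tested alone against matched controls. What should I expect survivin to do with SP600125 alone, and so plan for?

Preserved phospho-c-Jun shows that the construct works, and even expression rules out survivin falling only in cells that escaped it. The rescue of Sox2 therefore supports dexamethasone lowering Sox2 through JNK suppression. Since survivin falls just as far despite the construct, dexamethasone must have some way of lowering it that active JNK1 cannot override.

Does it follow that survivin will stay high when I inhibit JNK? That would require survivin to be maintained without the cells' normal JNK activity, and none of these groups tests that. I have kept JNK1 on in the presence of dexamethasone, but I have never turned JNK off in its absence. Survivin could need JNK for its expression while the steroid also suppresses it at a later step, such as protein turnover. It could also depend on JNK2, which active JNK1 need not replace. Either arrangement would give exactly the failed rescue I am supposing.

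There are reasons to think the inhibitor will reach survivin. SP600125 inhibits all three JNK isoforms and several other kinases. Survivin expression is closely tied to proliferation and tends to fall as cells differentiate, and six days is ample time for spheres losing Sox2 to change in both respects. An accumulation of cells in G2 or mitosis could instead hold it up, so the direction is not assured. But if it does fall, siRNA may add little, and I would have committed to transfecting spheres, with the attendant toxicity and controls, to cover a branch already covered. An indirect or off-target fall would prove little about JNK, but would still meet my need to lower both proteins.

On balance I expect SP600125 alone to lower survivin, with modest confidence and less certainty about how far. I will run that arm first, measuring Sox2 and survivin beside vehicle and dexamethasone, and checking viability so that dying cells do not mislead me. The siRNA money stays unspent unless survivin remains clearly above the dexamethasone level.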